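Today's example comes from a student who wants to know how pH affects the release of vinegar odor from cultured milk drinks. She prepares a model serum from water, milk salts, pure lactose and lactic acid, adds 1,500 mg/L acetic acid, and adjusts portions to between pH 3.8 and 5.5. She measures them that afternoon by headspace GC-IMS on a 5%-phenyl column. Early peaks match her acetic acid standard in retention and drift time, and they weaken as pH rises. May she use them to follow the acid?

Begin by asking what else in the vial could produce those peaks, because that decides how far you can trust a match.

In a real ferment containing yeast, the candidates include ethyl acetate and diacetyl. On some 5%-phenyl setups, the pair can imitate three acetic acid peaks, while roughly 700 mg/L of the acid gives no signal at all. Other setups resolve them, so you would have to check yours. You would run all three standards, plus ethanol, and see whether the peaks appear in a similar product with little yeast activity and at least as much acid. If diacetyl overlapped, you would try a polar column or a drift tube near 120 °C.

Now look at her recipe. She mixed pure ingredients and measured them the same day. Nothing fermented, so there is no source of diacetyl, ethyl acetate or an ethanol tail. Her match can be read in the ordinary way, and she should go ahead.

First, she runs the usual blank, which is serum without acetic acid, to establish background and carryover. Second, she dilutes her standard in steps to identify the monomer and any cluster peaks and to find the useful response range. Third, she fixes her integration windows and keeps sample volume, incubation time and temperature the same for every vial. Fourth, she measures replicates in random order, repeating the standard at intervals. Finally, she plots the calibrated response against pH.

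The direction of her trend makes chemical sense. Acetic acid has a pKa of about 4.76, and only the undissociated form enters the headspace, so raising the pH should weaken the signal. She can label the peaks as acetic acid and keep her present column and temperature.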